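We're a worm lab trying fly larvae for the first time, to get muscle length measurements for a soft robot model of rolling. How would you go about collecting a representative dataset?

I'd film larvae with fluorescent muscles and track attachment points through complete rolls. Ask a fly lab or the Bloomington stock center for a muscle GFP line such as Mhc-GFP. Collect eggs for four hours, rear them uncrowded at 25°C, and use third instars about four days later.

Rinse each larva and place it on wet 2% agar. Touch its side at midbody with a probe at about 46°C to trigger rolling. Alternate sides, since larvae roll toward the stimulus. Keep a thin water film, since dry larvae roll poorly. Record at about 100 frames per second with exposures of a few milliseconds. Use two calibrated, synchronized views, because rotation looks like shortening in a single projection.

Aim for 15 to 20 animals with two or three complete rolls each, including both directions. Check separately that you capture muscles both shortening into the bend and lengthening out of it. Measure a few longitudinal, oblique and transverse muscles in segments A2, A4 and A6, along with body curvature and diameter. Normalize to resting length, align by roll angle, and average within each animal first, keeping shortening and lengthening views separate. Log hidden muscles and failed rolls so you know what your sample misses. Analyze three animals by hand before scaling up with DeepLabCut.

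If the probe blocks your view, switch to optogenetics, using ppk-GAL4 driving CsChrimson, retinal food and red light. Light from the camera side can give mostly shortening views, probably because it activates the nearer nociceptors more strongly. If lengthening is scarce, record more rolls or drive the downstream Goro command neurons instead. If you need the whole circumference at once, seek a collaborator with a SCAPE microscope and use smaller larvae.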